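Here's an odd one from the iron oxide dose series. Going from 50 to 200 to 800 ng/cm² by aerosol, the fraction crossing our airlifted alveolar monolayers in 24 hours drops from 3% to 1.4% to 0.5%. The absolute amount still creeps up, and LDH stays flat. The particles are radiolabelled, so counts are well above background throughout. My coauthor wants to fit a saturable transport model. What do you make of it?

Saturation is plausible, but I'd suspect dose-dependent agglomeration first. Your transported amounts are 1.5, 2.8 and 4.0 ng/cm². A saturable curve with a maximum near 4.5 and a half-saturating dose near 100 ng/cm² fits nicely, but two parameters through three points say little about mechanism.

1. Agglomeration in the droplets or on the cells would leave proportionally fewer small particles able to cross, especially if you raised the dose by concentrating the stock. Deliver 800 ng/cm² from both concentrated and dilute stock, matching final salt and liquid load as closely as possible, and size the collected aerosol and surface deposits. Better crossing from dilute stock implicates the nebulized suspension. A thin surface liquid layer also concentrates particles after they land and may promote clumping. That link is unproven, so add a few microlitres apically before low and high doses, rechecking TEER. If the fractions converge, suspect local concentration, though dilution could also relieve saturation, so compare particle sizes too.

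2. Uptake or export could really saturate. Count the apical wash, cells, membrane and basal medium separately. A falling cell-associated fraction suggests limited entry, whereas a steady one suggests limited exit or trapping in the filter, which cell-free inserts will help reveal.

3. Some basal counts could be dissolved label. A fixed free fraction wouldn't explain the trend, but limited dissolution could, so ultrafilter the basal medium alongside a free-label control.

I'd do the ultrafiltration first, then run six or more doses from about 10 ng/cm², with early time points. If the signal is particulate, size stays constant and initial rates plateau, fit the model. Until then, call it sublinear transport.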